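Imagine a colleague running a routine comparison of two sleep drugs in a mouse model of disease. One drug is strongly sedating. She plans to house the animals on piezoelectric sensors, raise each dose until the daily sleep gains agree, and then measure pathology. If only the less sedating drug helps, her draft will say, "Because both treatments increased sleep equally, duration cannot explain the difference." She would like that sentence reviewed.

The sentence claims more than the sensors can establish. They infer sleep from motion and breathing, so equal gains mean equal sleep only if the scoring error is the same under both treatments. In amyloid-model mice, high-dose doxepin produces a larger overestimate than lemborexant. Her drugs and classifier may or may not behave that way, but her argument depends on finding out.

She should fit some mice with EEG/EMG electrodes and, after 5 days of recovery, record both systems together. Vehicle and each drug need 3 days apiece at her doses and dosing time, with balanced order and full washouts. Scoring wake, NREM and REM every 10 seconds then lets her calculate piezo minus EEG sleep by animal, treatment and light or dark phase. Checking untreated mice alone would miss an error that depends on the drug.

The sentence can stay if the confidence interval for the drugs' difference in EEG sleep excludes anything substantial compared with the gain. A real mismatch calls for trying adjusted doses and checking again. Without confirmation, she should replace it with, "Piezo-estimated sleep increased similarly, and a difference in sleep duration remains a possible explanation."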